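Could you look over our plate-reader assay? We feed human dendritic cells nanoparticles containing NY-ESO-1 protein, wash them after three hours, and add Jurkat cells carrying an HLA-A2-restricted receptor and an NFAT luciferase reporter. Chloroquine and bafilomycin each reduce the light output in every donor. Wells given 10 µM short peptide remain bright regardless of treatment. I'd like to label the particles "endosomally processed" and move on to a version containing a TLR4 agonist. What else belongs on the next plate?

Your most useful addition is a sister plate for flow cytometry. Luminescence depends on how much HLA-A2 is available as well as on processing, and three hours in 25 µM chloroquine can reduce surface HLA-A2. Your bright controls probably contain enough peptide to saturate the reporter despite such a loss. Evidence for this effect is limited to a little work in monocyte-derived cells, so check yours, including those given bafilomycin.

First, reproduce every drug exposure and activation condition on the sister plate, and stain for HLA-A2 and viability. Subtract background, then divide each treated value by the same donor's vehicle value.

Second, run a short-peptide dilution series. Find the concentration that gives as much light as the particles, and test the drugs there. This complements the stain.

Third, choose your label. If both checks are normal, MHC-I loss is an unlikely explanation. If HLA-A2 drops, write "drug-sensitive, with impaired processing and reduced MHC-I availability unresolved." Agreement among donors does not help, because a side effect can be just as reproducible.

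Fourth, map the route using compounds that leave HLA-A2 and viability intact. Start separate wells with MG132 at 10 µM, epoxomicin at 0.25 µM and cathepsin S inhibitor at 5 µM. Pretreat for 30 minutes and maintain them throughout the pulse. If both proteasome inhibitors suppress the signal, follow up with a cytosolic export assay.

Fifth, duplicate everything with 100 ng/ml LPS given together with the particles. TLR4 signalling can make the same antigen proteasome-dependent, so the adjuvanted version needs its own assignment. Whether your particles behave this way is an open question. Avoid maturing the cells overnight, which changes uptake receptors.

Finally, read luciferase at the earliest reliable time, since reversible drugs wear off. Cross-check with a T cell clone, using 45-minute CD107a/b staining for inhibition and overnight interferon-γ for adjuvant enhancement.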